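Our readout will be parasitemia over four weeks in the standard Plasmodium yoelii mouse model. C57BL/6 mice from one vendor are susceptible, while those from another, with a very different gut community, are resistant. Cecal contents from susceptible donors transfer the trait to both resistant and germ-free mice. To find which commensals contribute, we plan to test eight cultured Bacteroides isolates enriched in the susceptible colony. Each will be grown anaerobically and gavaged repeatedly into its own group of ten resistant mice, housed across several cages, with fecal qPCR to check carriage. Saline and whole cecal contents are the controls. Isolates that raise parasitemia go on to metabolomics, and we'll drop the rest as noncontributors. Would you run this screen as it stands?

The first thing I'd check is whether an isolate can compete in an occupied gut. A typical gavage of 10⁸ to 10⁹ cells meets perhaps 10¹¹ residents, so it may simply pass through. Repeated dosing helps, and your qPCR should reveal poor carriage, provided samples aren't taken just after a dose. The resident community also can't be an absolute barrier to changing the phenotype, since cecal contents make these mice susceptible. Ten mice across several cages should give you a reasonable chance of seeing an effect of that size.

But how much of that effect should one isolate deliver? Cecal contents bring in hundreds of kinds of organisms, including those that feed a given Bacteroides, process its products or displace its competitors. A pure culture arrives without them, in a community you know is very different. Even if your eight isolates accounted for the whole trait in equal, additive shares, each would produce only an eighth of the gap. Ten mice per group can reliably detect about 1.3 standard deviations, before allowing for cage effects and multiple comparisons, so the full gap would have to exceed ten standard deviations. If the effect requires partners, a true contributor could colonize well and do nothing alone.

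Your controls wouldn't expose that problem. Saline could stay low, cecal contents could work, qPCR could confirm carriage, and all eight groups could still look negative. The screen asks whether each strain is sufficient in a resistant gut, whereas your discard rule treats it as a test of whether the strain contributes in a susceptible one.

So I wouldn't run it quite as it stands. Keep the single-isolate groups, but add a group receiving all eight together, which gives you a starting point for leave-one-out tests if it raises parasitemia. And retain negative isolates as unresolved, even if the pool also fails, because the partners they need may lie outside Bacteroides.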